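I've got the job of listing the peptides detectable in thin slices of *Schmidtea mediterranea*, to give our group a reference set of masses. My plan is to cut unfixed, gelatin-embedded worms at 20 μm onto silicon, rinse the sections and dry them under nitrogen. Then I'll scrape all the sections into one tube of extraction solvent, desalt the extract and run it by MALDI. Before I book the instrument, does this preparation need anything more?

The drying step makes me pause, because rinsed, unfixed planarian sections crack under nitrogen, and in a desiccator as well. If I were mapping peptides onto anatomy, I would dry them from isopropanol with supercritical CO₂, which minimizes cracking as far as simple inspection can tell.

But all of my sections are going into one tube. I'll be breaking them up myself with a blade, and the result is a list of masses with no coordinates attached. A cracked section will give me an extract just as an intact one will, so preserving its shape buys me nothing.

My effort belongs in recovering the material and recognizing background. I'll keep the nitrogen stream gentle, scrape into a low-binding tube and carry a gelatin-only blank through the same steps. I'll also calibrate with peptide standards. Since rinsing and desalting can lose peptides, I'll describe the list as what we detected, without claiming that it is complete.

Nitrogen drying is fine for this job, so I'll keep the plan and book the instrument.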